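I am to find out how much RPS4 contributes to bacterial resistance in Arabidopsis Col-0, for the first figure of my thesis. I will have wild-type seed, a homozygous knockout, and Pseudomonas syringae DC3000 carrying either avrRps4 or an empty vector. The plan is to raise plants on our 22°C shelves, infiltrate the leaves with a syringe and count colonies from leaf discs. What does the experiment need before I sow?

It needs a second temperature. At 22°C, the Col-0 knockout resists as well as wild type, partly because SNC1 covers for it, so I could wrongly call RPS4 dispensable. At 24°C, the knockout is fully susceptible while wild type still resists. Results differ between labs, and the shift isn't established for every knockout allele, so I must check it with my own line.

I'll grow and infect both genotypes at 22°C and 24°C, giving each both strains. I won't go to 28°C, where wild type loses this resistance too. Light and humidity must match, and I'll swap the chambers for the repeat so that a chamber quirk can't pass for a temperature effect.

For each genotype and temperature, protection is the log count with empty vector minus the log count with avrRps4. RPS4's contribution is wild-type protection minus knockout protection.

If the knockout loses more protection at 24°C, I'll take my estimate there and show the 22°C result beside it. I'm sowing enough for two chambers.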